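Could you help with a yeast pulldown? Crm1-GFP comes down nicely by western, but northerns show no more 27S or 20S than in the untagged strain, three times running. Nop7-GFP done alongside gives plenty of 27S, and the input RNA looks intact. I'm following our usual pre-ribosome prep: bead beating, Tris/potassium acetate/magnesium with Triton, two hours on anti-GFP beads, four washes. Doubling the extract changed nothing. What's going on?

Most likely it's the buffer. Tris/acetate/magnesium with Triton suits assembly factors like Nop7 but can leave Crm1 without any pre-rRNA, so more extract wouldn't help.

Switch to 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with NP-40 Alternative and protease and RNase inhibitors. Use the whole recipe, since it's unclear which ingredient matters. Break cells in low-salt HEPES polysome buffer with cycloheximide, then mix 250 µl cleared extract with 500 µl phosphate buffer, at 0.2% NP-40 final. Bind for two hours in the cold and wash four times in phosphate buffer with 0.2% NP-40. Split one extract between old and new buffers, treating the untagged strain likewise, and blot for Nmd3 as an early check.

Expect 20S and 27S, as well as 35S. Only a small fraction will be bound, so load most of the eluate against about 1% of input.

Cargo binding depends on Ran-GTP, but this buffer shouldn't need any added. If it fails, try GTP-loaded Gsp1-Q71L, which resists hydrolysis, at 2 to 5 µM from lysis onwards in your usual buffer with 5 mM magnesium, binding for 30 to 45 minutes and washing quickly. Or crosslink cells with 1% formaldehyde for 10 minutes, quench with glycine, and reverse the crosslinks after the pulldown for RT-qPCR. This is also a useful confirmation, since complexes can assemble after lysis.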